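Microbiologists naturally expect a specific antibody on magnetic beads to retrieve just one bacterial species. But other species ride along on the target, probably attached through surface proteins, and stay there despite column washing. Brief trypsin digestion can release them.

Spectroscopists can likewise credit the brain pigment neuromelanin with signals from loosely associated compounds. A solvent blank misses these because they arrive with the pigment, whereas repeated extraction can expose them. In each case, a trusted safeguard overlooks the sample's passengers.

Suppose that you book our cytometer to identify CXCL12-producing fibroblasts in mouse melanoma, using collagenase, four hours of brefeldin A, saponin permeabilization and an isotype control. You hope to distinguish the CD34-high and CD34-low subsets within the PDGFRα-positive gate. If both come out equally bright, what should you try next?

Your cells can carry passengers too. Chemokine bound outside is counted with the cell, like the adhering bacteria, and the isotype is as blind to it as the blank. You could therefore report two equal producers, although CD34-low fibroblasts in this tumour carry mostly surface CXCL12.

Permeabilized staining detects both pools, even after brefeldin A. Stripping is not an established fix here, so we recommend measuring the outer pool. Stain one aliquot cold and intact before fixation, and another after permeabilization, with identical antibody and settings. The difference between background-corrected medians roughly estimates internal protein. Book a sort for qPCR as well, and assign production only where transcript supports that estimate.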